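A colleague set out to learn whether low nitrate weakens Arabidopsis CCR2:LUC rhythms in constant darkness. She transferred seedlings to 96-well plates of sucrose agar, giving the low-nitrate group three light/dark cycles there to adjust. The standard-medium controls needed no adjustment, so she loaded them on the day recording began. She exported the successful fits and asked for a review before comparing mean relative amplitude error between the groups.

Letting only the treated group adjust is routine, but it confounds nitrate with time in the wells. Three extra cycles there can damp rhythms, delay peaks by around three hours and cost roughly a quarter of the fits. Reanalysis cannot separate the two causes in these data.

She should repeat the experiment with the nitrate treatment begun on the growth plates. Both groups should enter the wells at about six days old, late in the light period, and be recorded from that dusk. If adjustment in wells is essential, she should test age-matched controls at zero to three cycles, then give both groups the shortest workable stay, with spare seedlings. That check is worthwhile because the evidence comes from one laboratory.

Her export also discards the weakest rhythms. After fitting a shared window of at least three cycles by FFT nonlinear least squares, she should report the failure percentage and (sum of fitted relative amplitude errors + number of failures) / total seedlings. Larger values mean weaker rhythms.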